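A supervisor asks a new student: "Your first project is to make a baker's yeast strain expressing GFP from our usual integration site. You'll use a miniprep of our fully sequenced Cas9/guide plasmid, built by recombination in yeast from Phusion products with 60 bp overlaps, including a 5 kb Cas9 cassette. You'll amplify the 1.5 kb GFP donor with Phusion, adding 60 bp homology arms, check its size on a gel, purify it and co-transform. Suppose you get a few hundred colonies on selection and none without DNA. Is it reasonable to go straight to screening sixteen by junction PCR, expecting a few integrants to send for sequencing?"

The empty no-DNA plate tells you that selection works. Your transformation differs from it by both plasmid and donor, though, and the plasmid alone confers growth, so a few hundred colonies demonstrate uptake without demonstrating editing. Whether to expect integrants depends on Cas9 cutting and the donor repairing the break.

A PCR error in the 5 kb Cas9 cassette, or a faulty recombination junction, could produce a plasmid that gives colonies without cutting. However, the finished plasmid has been fully sequenced, which disposes of that concern. A poor guide or awkward locus is also unlikely, given that this is the lab's established plasmid and usual site. With cutting active, cells that restore the original target are cut again, which strongly enriches for integration that disrupts it.

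The donor is newly amplified, but Phusion errors over 1.5 kb should affect no more than a few percent of molecules, and you will sequence the candidates anyway. Homology arms of 60 bp are ample in baker's yeast, and the gel checks that you have the expected product. Some colonies will escape cutting or repair without the donor, but junction PCR distinguishes those from integrants.

Even if only a fifth of the colonies were correct, a modest rate for this method, sixteen would yield about three integrants, with a 97% chance of at least one. A plasmid-only transformation would take days and tell you less directly what the screen will show in an afternoon.

There is little risk of coming away empty-handed, so yes, screen the sixteen and send a few positives for sequencing.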